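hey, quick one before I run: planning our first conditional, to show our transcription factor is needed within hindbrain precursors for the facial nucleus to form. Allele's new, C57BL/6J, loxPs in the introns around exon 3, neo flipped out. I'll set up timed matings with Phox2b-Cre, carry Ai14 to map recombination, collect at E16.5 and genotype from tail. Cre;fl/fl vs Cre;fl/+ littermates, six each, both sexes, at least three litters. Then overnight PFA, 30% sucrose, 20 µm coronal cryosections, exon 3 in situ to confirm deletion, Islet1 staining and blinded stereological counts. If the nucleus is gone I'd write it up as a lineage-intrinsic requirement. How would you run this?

A missing nucleus would support your claim provided the loss comes from Cre-mediated deletion, so I'd consider what else could produce it. Cre toxicity and transgene effects are covered because both groups carry the driver. Losing Islet1 expression, or stalling during migration from rhombomere 4 to 6, could mimic missing neurons, but Ai14 lets you look for those cells. Phox2b-Cre also acts outside facial precursors, including in cranial sensory ganglia, which is acceptable if your claim stays at the level of the Phox2b lineage.

The bigger gap is that the allele is new, and only your experimental embryos have two copies. Removing neo eliminates the usual cause of a hypomorph, but the loxP sites and residual FRT sequence could still disturb splicing or an intronic enhancer. In that case, fl/fl embryos could be short of the factor in any tissue that expresses it, while the wild-type copy keeps your Cre;fl/+ controls normal. The nucleus might then fail because of faulty hindbrain patterning or neighbouring cells, giving exactly the result you plan to call lineage-intrinsic.

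The exon 3 in situ wouldn't reliably separate these explanations. It could reveal a gross loss of expression outside the lineage, but could easily miss a partial reduction, or one confined to an earlier stage. Likewise, Ai14 shows where Cre has acted without showing that the phenotype needed Cre.

I'd run it with one addition: Cre-negative fl/fl littermates, taken through the same in situ and Islet1 counts. If you're crossing Cre;fl/+ to fl/fl, they should already be roughly a quarter of your embryos. If their nuclei match Cre;fl/+ and only Cre;fl/fl loses it, your reading is well supported. If they're affected too, hold the claim. The allele is probably fine, but I'm quite sure your two groups alone can't establish that.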